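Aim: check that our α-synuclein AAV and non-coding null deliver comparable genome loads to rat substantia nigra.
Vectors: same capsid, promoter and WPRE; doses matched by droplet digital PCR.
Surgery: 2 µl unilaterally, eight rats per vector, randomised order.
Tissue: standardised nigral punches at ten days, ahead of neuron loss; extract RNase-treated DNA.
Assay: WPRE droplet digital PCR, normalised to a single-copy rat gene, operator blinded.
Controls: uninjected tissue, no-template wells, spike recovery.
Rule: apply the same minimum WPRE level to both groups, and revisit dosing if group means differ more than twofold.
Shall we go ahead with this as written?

Both vectors carry WPRE in the same capsid, so one amplicon can count both on equal terms, and the doses were matched by the same technique that will read the tissue.

If the two means come out close, what could make that agreement false? Two sets of failed injections would agree, but the shared minimum WPRE level would expose them. Contamination could lift both groups to a similar value, but it should also appear in the uninjected tissue or no-template wells. Transcripts could inflate the counts only if they were carried over and copied, which is not a realistic concern with RNase-treated DNA and no reverse transcription. The assay will count some genomes that are outside neurons or still in capsids. That would matter for a claim about equal expression in dopaminergic cells, but the stated aim is genome load delivered to the nigra.

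If instead the α-synuclein group comes out lower, my first suspicion would be that toxicity had removed the cells holding the most vector. Sampling at ten days, ahead of neuron loss, addresses that. Early inflammation might add host nuclei and dilute the ratio, but it would have to roughly double the nuclei in a punch to produce a twofold gap alone, which seems unlikely. Differences in DNA yield are handled by the single-copy reference, and inhibition would show in spike recovery. Randomised surgery protects against drift in injection technique, while standardised punches and blinding limit biased sampling and thresholding.

That leaves ordinary scatter between injections, which can be considerable in so small a target. Eight rats per vector would not establish equality within a few percent, but that is a reasonable number for catching the gross mismatch that a twofold rule is meant to find. Applying the same floor to both groups is also fair, because the measurement is vector DNA and does not depend on whether the construct makes a protein or a stable transcript.

Either outcome would tell you what you need to know about dosing. Go ahead as written.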